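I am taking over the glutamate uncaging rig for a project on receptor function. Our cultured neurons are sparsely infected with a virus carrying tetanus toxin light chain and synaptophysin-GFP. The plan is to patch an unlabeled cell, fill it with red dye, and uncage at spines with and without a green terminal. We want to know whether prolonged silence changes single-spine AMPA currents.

Equal currents could wrongly persuade me that silence changes nothing. Toxin can eliminate VAMP2 without detectable GFP, so even completely dark inputs may be silent, and uncaging bypasses release, so it would never tell me.

I will infect sister cultures on the same day, equally sparsely, with reporter-only virus, and compare spines facing green terminals across the two groups. Those controls contain no toxin, although network activity could differ. The evidence for hidden silencing is thin, so I will also stain our dark terminals for intact VAMP2.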